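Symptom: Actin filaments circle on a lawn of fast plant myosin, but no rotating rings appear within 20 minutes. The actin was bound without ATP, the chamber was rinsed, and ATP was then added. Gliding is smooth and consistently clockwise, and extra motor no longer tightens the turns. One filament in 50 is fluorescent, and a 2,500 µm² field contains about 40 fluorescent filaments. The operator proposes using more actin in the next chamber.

Remedy: Use more actin, as proposed. Extra actin works against rings when the surface already carries several tens of filaments per µm², because crowding appears to hold them in streams along the perfusion direction. Here the density is the labelled count divided by the area and the labelled fraction, or 40/(2,500 × 0.02) = 0.8 filaments/µm². That is well below the 5–20 at which gliding actin typically begins moving collectively. These filaments simply meet too rarely to organise.

Keep the motor loading unchanged and raise the actin until you count about 15 filaments/µm². A reasonable starting load is 2.4 µM unlabelled filamentous actin, with the labelled fraction reduced to keep counting easy. Bind, rinse and add ATP as before. Record for 15–20 minutes under low illumination, and score after ten, since some early rings dissolve. Accept rings that stay in place and turn clockwise.

The lowest density that supports rings is unknown, so include an intermediate loading if you want to learn how little your motor needs.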